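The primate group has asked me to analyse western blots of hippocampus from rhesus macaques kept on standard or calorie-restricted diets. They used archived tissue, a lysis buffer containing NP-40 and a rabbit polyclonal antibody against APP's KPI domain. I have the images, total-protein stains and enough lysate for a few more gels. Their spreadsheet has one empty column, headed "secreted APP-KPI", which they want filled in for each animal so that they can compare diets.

I should quantify only the KPI band that lines up with the upper sAPPα band, and rename that column "APP-KPI immunoreactivity".

Boxing the whole region is risky. In human cortex, anti-KPI can pick up something near 100 kDa that neither sAPPα nor sAPPβ antibodies detect, conceivably APLP2 or immature APP. That observation is based on little material, and macaque hippocampus may lack the band altogether.

After confirming that the antibodies recognise macaque APP, I'll run a lysate pool at 7.5% acrylamide, overlay anti-KPI with mouse cleavage-specific anti-sAPPα, and probe adjacent lanes for sAPPβ. The lower sAPPα band is no guide, as it derives from KPI-free APP695. Every animal then gets an identical tight box on the matched upper band, stopping at the dip above any extra band. I'll subtract clear background, divide by total protein and list the extra band separately.

NP-40 solubilises full-length APP, which size cannot reliably separate from the shed forms. Any statement about diet and secretion must therefore come from the upper bands on cleavage-specific blots.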